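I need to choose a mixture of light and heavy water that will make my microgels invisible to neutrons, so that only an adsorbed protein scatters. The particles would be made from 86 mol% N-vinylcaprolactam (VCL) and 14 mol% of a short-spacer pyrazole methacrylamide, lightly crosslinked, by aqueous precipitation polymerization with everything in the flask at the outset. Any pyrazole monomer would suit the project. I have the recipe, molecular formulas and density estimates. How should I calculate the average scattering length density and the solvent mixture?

Your calculation needs the particles' real composition. Batch polymerization with VCL in water concentrates these methacrylamides to as much as twice their feed share, and the worst cases at 15 mol% lack VCL altogether. Using 14 mol% would match the solvent to the wrong polymer.

Weigh m grams of dialyzed, dry microgel into deuterated chloroform with a known amount of benzyl benzoate, and take a proton NMR spectrum. Divide an isolated comonomer integral and a standard integral by their proton counts. Their ratio, times the moles of standard, gives comonomer moles n. Ignoring crosslinker, VCL moles are (m − nM)/139.2, where M is the comonomer's molar mass.

If the comonomer is overrepresented, remake the particles with BPMA-L, a long-spacer pyrazole methacrylate. Then average the components' scattering length densities by volume, allowing for exchangeable hydrogens, and interpolate between light and heavy water.

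"How much can I trust that swap, and what if my protein won't stick to the new particles?"

BPMA-L follows its feed in this synthesis between 5 and 15 mol%, which covers yours. If you must return to the methacrylamide, adding it 3 minutes after initiation gives larger particles with a smaller excess, so measure again and calculate from that result. Plan on BPMA-L first.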